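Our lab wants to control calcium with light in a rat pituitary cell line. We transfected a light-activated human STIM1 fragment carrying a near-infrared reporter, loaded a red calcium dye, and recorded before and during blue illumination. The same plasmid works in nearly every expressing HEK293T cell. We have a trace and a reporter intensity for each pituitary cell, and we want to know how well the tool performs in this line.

Start from what produces the signal. The fragment conducts no calcium itself. It opens the cell's Orai channels, so influx is roughly channel number × open probability × flux per open channel.

Transfection supplies more actuator but no channels. Where Orai is scarce, extra actuator soon stops helping, and it might lower the response through interference or dark activity. Those mechanisms are untested, and the decline is known from just one β-cell line. Still, success in HEK293T cannot exclude it, so judging the tool by your brightest cells could mislead you.

It follows that expression must be treated as a variable.

1. Keep all positive cells, including faint ones and nonresponders.
2. Calculate (F − F0)/F0, with F0 taken before blue light and F near 100 seconds.
3. Plot this against reporter intensity, inspect the shape, and test the correlation two-sided.
4. Plot F0 likewise, since a raised denominator shrinks the response.

If responses fall, supply the missing factor by expressing human Orai1 on the actuator's transcript. Bright cells should recover, leaving responses largely independent of expression.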